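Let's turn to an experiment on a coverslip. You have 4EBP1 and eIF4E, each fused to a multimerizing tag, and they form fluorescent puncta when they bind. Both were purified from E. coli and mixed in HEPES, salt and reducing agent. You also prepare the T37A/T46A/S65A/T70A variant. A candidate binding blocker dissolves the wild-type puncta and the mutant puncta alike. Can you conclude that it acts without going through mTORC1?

Yes, you can. Ask yourselves what in that mixture could change a phosphate.

In living cells, I would hesitate over this mutant. A multivalent reporter with those four alanines can still gain puncta when mTORC1 is inhibited, probably because other sites remain regulated. A response shared with wild type would therefore not establish independence from mTORC1. Not every lab finds this, so in cells you would check by comparing vehicle with Torin1.

But our proteins came from bacteria, and they are sitting in buffer. There is no mTORC1, no ATP and no phosphatase. The remaining serines and threonines have nothing regulating them, and mutating them would buy you nothing.

So carry on as you would with any binding assay. Hold protein and solvent concentrations constant, titrate the compound, and plot the fraction of fluorescence in puncta. Make sure the compound neither quenches the fluorophore nor dissolves an unrelated binding pair carrying the same tags. If it passes, confirm by a direct binding measurement that it disrupts the 4EBP1–eIF4E interaction.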